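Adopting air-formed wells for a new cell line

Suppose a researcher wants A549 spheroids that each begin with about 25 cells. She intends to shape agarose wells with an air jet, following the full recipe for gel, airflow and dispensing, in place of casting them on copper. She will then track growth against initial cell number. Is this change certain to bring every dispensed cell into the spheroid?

It is the right thing to try, but success with her cells needs confirming. Copper-cast agarose can leave a tenth to a half of seeded cells on the walls, whereas in air-formed, U-shaped wells, HeLa cells all arrive at the bottom in about five minutes. Sparing the gel from demolding may explain this, although cooling differs as well, and so may geometry and seeding. She is therefore right to adopt the recipe whole.

To confirm collection, she should count test dispenses and seed about five spare wells. After some two hours, and once more a day later, she should scan each from rim to bottom for cells apart from the aggregate. A well-rounded spheroid is insufficient evidence, since stranded cells lie outside its focal plane. Including copper-cast wells in the same run will settle which type collects A549 cells better.

If cells remain outside, she should deduct them and report seeded and starting numbers with the counting time. If essentially none do, she should keep the new wells and use the delivered count.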